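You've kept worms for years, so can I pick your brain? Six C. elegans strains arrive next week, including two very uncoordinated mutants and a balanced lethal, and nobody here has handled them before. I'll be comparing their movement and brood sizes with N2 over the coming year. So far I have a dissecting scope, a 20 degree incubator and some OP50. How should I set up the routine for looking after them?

I haven't kept worms myself, but the standard routine is to freeze early and keep everything fed.

1. Get NGM plates, a platinum pick, N2 and access to a minus 80°C freezer.
2. Transfer about five L4s to OP50-seeded plates every three or four days at 20°C, placing uncoordinated animals directly on food.
3. Pick balanced heterozygotes individually by their marker and check that progeny segregate correctly, since balancers can break down.
4. Slowly freeze freshly starved L1s in 15% final glycerol, test a vial, and rethaw every three months to limit drift.
5. Clear contamination by bleaching gravid adults, keeping old plates as backups.
6. Assay age-matched animals alongside N2 after three unstarved generations, moving mothers daily for brood counts.

Practise picking on N2 first, as beginners kill a few.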